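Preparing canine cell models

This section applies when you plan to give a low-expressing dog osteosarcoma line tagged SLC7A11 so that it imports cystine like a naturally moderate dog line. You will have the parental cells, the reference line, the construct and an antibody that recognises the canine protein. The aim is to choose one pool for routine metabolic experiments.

1. Prepare several expression levels, including one with a stronger band than the reference. Low-expressing human cancer cells can need more tagged SLC7A11 than naturally moderate cells for similar transport, so equal bands can mislead.

2. Measure [14C]cystine uptake per microgram of protein in the parent, reference and pools, because dog cells may or may not share that gap.

3. Use unstressed cultures, as peroxide raises uptake, and include erastin controls to confirm specificity.

4. Expand the pool whose uptake matches the reference, accepting a stronger band, because transport is what you are modelling.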